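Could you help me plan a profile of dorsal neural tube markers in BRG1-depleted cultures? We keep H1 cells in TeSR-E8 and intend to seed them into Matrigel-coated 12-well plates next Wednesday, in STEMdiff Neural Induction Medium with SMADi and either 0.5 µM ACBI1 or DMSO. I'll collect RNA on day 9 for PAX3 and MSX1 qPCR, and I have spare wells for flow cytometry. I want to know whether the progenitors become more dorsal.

Move your first dose to Tuesday. With a Wednesday start, PAX3 and MSX1 will stay at DMSO levels despite rapid BRG1 degradation, and you will miss the dorsal shift that an extra day of treatment beforehand produces.

1. On Tuesday, 24 hours ahead of seeding, feed with TeSR-E8 containing 0.5 µM ACBI1 or matched DMSO.
2. On Wednesday, seed 200,000 single cells/cm² in your induction medium with SMADi, adding 10 µM Y-27632 and the respective treatment.
3. Supply fresh medium, SMADi and ACBI1 or DMSO each day.
4. On day 6, stain the spare wells for NGFR, SOX2 and PAX6 together. Roughly a tenth of treated cells should be neural crest, carrying NGFR alone.
5. On day 9, harvest RNA, and expect both dorsal markers to be higher than in DMSO.

The compound degrades SMARCA2 and PBRM1 as well, so support any BRG1-specific claim with an inducible SMARCA4 shRNA. For that arm, start 1 µg/ml doxycycline on Sunday, 72 hours before seeding, and maintain it throughout.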